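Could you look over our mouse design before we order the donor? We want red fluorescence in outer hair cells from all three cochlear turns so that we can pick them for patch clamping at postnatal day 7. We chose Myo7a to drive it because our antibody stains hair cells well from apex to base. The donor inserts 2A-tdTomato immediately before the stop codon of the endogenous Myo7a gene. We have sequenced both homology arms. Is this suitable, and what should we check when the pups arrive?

Yes, order the donor as designed. Myo7a causes trouble as a driver when a transgene uses the standard promoter fragment from around the first exon. That fragment follows only the canonical isoform and is essentially off in basal outer hair cells, whose MYO7A apparently comes from a start site further downstream. Your reporter sits at the end of the native coding sequence, which those isoforms share. Transcripts from either start will therefore carry it, and your antibody staining is a reasonable guide to where it will appear.

Follow the usual plan for a knock-in.

1. Sequence both junctions and the insert to confirm the reading frame, and check for stray donor copies.
2. Breed correctly targeted founders to establish the line.
3. At day 7, image all three turns with the same settings and confirm that outer hair cells are bright enough to pick. Inner hair cells will also be red, so distinguish them by row.
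4. Compare MYO7A staining, bundle shape and currents with wild-type littermates, because 2A leaves a short tail on the protein.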